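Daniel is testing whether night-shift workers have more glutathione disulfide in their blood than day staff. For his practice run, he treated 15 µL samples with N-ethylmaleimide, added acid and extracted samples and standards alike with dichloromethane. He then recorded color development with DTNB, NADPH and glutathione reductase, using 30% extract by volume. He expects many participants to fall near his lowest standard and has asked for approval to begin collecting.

Daniel's matched standards protect him from bias, but he is giving up about half his signal where he most needs it. Dichloromethane left dissolved in the extract probably inhibits the reductase, and changing to chloroform or ethyl acetate would slow it further. Before collecting, he should switch to 1-octanol, shaking each 150 µL supernatant with three successive 750 µL portions and discarding the top phase after each spin. This clears the N-ethylmaleimide, needs no evaporation and keeps roughly 95% of the rate. He can confirm this by comparing a processed standard with one in plain buffer.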